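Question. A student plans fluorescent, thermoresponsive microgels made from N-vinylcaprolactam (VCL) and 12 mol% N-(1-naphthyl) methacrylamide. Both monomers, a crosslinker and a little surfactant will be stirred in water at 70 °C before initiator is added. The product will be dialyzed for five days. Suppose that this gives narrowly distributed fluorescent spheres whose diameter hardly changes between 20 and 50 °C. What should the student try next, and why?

Model answer. The recipe relies on a slow reactant adding to material that a faster one has already begun to form. Relative rates indicate which is consumed first, but do not promise that both end up in the same product. If the early material is inhospitable to the latecomer, it can make well-formed particles alone, and purification may remove the unused ingredient unnoticed.

Here the methacrylamide is expected to lead, and it carries a hydrophobic ring system beside the backbone. Short-spacer pyrazole methacrylamides, which share that arrangement, can exclude VCL instead of acquiring a shell of it, probably because their growing chains are too hydrophobic. For the naphthyl monomer this is only a suspicion. However, neither fluorescence nor uniformity shows that VCL is present, and the student could spend weeks trying to loosen a shell that does not exist.

The next step is therefore to test for exclusion. The student should record proton NMR of a weighed, dialyzed, dried sample in deuterated chloroform, with an internal standard whose signal is clear of the aromatic peaks. This gives the comonomer moles, n. Neglecting crosslinker, VCL moles are (m − nM)/139.2, for sample mass m in grams and comonomer molar mass M.

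A comonomer fraction far above 12 mol%, with weak or absent poly(VCL) signals, would justify lowering the feed or adding the comonomer about three minutes after initiating VCL and crosslinker. The delay may only reduce enrichment, so it should be adjusted against the measured composition of each new batch.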